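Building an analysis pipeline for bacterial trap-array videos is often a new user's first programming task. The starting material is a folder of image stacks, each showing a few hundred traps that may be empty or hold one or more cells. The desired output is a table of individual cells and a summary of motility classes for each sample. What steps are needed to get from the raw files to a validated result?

Start by hand-labelling a few hundred traps across several samples as empty, single or multiple, with a motility class for each single cell. Reserve some whole videos for testing.

In Python with scikit-image, or in Fiji, read each stack and its frame rate, correct drift, and align a trap template to the average image. Classify occupancy and keep only single cells, checking that stationary ones survive any background subtraction. Score movement in sliding 5-second windows, for example by the standard deviation of mean trap intensity relative to an empty trap's, then fix thresholds using motile and nonmotile controls.

Plot individual traces, because swimmers in cell-sized traps can have long slow spells, so whole-video scores may overcount slow cells. If cells switch, class them as persistently slow, switching or persistently fast.

Export one row per cell with sample, field, trap, score, fraction of time slow and class. Summarise class fractions, recording length and exclusions per sample, taking uncertainty from independent cultures.

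Finally, compare against the reserved labels with a confusion matrix. Save overlays throughout, because they expose most bugs immediately.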